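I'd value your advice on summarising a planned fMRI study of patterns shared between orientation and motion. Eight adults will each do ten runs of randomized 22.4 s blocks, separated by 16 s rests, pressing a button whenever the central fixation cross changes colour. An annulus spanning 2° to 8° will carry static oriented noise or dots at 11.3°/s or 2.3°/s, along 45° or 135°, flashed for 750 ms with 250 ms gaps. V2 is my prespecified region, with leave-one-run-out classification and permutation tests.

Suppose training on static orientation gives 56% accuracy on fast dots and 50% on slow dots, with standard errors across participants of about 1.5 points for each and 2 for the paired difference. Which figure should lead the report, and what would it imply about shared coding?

I'd lead with the 56% static-to-fast accuracy in V2, with the six-point advantage over slow dots in the same sentence. Together they imply that static orientation and fast motion along the same axis evoke partly shared patterns.

The transfer figure comes first because it directly tests sharing. Six points above chance with a standard error of 1.5 gives t(7) of about 4 and a rough 95% interval of 52.5% to 59.5%. Does 56% seem too small to matter? I don't think so, since the classifier is generalising between very different stimuli in noisy data, and V2 was chosen beforehand.

To claim speed dependence, I'd need more than one significant result beside a nonsignificant one, and your paired difference supplies it. It gives t(7) of about 3, p near 0.02, and an interval of roughly 1 to 11 points. Slow dots span about 46.5% to 53.5%, so I'd describe them as showing no detectable transfer.

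That is modest, speed-dependent overlap in V2 voxel patterns, as motion streaks would predict.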